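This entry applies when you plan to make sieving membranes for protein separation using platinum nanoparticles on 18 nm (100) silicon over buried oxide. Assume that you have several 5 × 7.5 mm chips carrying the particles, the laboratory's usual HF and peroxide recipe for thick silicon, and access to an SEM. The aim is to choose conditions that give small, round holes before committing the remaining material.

1. Reserve two matching chips for a bath comparison. An HF-rich recipe does not ensure round holes in a thin film. On this silicon, 200 nm gold in 19 M HF and 155 mM peroxide cuts slits under 10 nm wide and up to micrometers long, while about 20 mM gives round pores. Platinum could respond differently, so let the chips decide.

2. Put full HF precautions in place. At this strength, even a small skin exposure can kill.

3. Prepare your usual bath and a fresh mixture of water, 49% HF and 30% H2O2 at 160:320:1 by volume. This is the step that matters most, as it sets about 20 mM peroxide in 19 M HF. With gold, compromising at 40 or 80 mM does not reliably give round pores. Copy the proportions exactly, since the controlling quantity could be either the peroxide concentration or its ratio to HF.

4. Tape the back of each chip, apply 20 µL of its assigned bath and etch for 60 seconds. Identical handling lets you attribute differences to the bath. Rinse and dry according to the laboratory's HF procedure.

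5. Image SEM fields several micrometers across, so that long cuts fit in view. Look for circular undercuts in the oxide, which are easier to find than the pores themselves. With gold these span about 200–300 nm. Distinguish pores with adjoining tracks, which occur even at low peroxide, from slits that replace pores.

6. If both chips show slits in place of pores, try halving the new bath's peroxide at fixed HF. Check whether the slits disappear and whether pores still open before accepting that change.

7. Choose the production bath from the images. Keep the usual one if it gives pores without slits, and adopt 160:320:1 if only that mixture does.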